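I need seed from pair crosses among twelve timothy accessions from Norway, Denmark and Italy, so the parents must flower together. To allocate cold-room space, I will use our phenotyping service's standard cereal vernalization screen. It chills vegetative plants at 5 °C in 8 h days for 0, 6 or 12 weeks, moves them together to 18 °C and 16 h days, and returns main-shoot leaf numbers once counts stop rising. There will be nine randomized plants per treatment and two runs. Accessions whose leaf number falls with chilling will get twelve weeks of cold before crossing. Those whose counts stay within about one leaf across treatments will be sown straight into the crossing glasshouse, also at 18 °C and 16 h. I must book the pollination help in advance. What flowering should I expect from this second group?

A flat leaf count would tell me that chilling did not change how many leaves the main shoot made. I have been treating that as meaning the accession will flower promptly without cold, and at the same time as the others, but the screen reports neither heads nor dates.

The 16 h day is itself a treatment. Timothy depends strongly on long days, and northern material can need longer ones than Danish or Italian material. Sixteen hours may be ample for an Italian accession and marginal for a Norwegian one. If daylength limits flowering in all three treatments, their counts could agree simply because all are being held back. A shoot that stays vegetative ought to keep adding leaves, so a true plateau is some reassurance. However, timothy can elongate stems without heading, and a stalled shoot could be scored as finished.

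The cold room also allows slow growth. Plants held for twelve weeks at 5 °C may add a few leaves while short days postpone flowering, offsetting leaves saved by vernalization. Similar totals could thus conceal a real gain in speed after transfer. Nine randomized plants and two runs should handle much of the noise, but would reproduce either of these biases. At least a mismatch of environments is not a worry, since the unchilled plants get the same temperature and daylength as my crossing glasshouse.

Even if everything heads, one accession could finish at ten leaves in every treatment and another at sixteen. Both would land in my second group and could shed pollen weeks apart, with neither necessarily overlapping the chilled parents.

So I should expect staggered flowering, with a real risk of late, sparse or absent heads in the Norwegian accessions. I am quite sure the screen cannot promise synchrony, and much less sure which accessions will lag. I will ask the service to keep the same plants through anthesis and record the dates and the proportion that flower, then set sowing dates and book the help from those records. Any accession that heads poorly without chilling stays out of the direct-sown group until I have seen it flower under longer days or after cold.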